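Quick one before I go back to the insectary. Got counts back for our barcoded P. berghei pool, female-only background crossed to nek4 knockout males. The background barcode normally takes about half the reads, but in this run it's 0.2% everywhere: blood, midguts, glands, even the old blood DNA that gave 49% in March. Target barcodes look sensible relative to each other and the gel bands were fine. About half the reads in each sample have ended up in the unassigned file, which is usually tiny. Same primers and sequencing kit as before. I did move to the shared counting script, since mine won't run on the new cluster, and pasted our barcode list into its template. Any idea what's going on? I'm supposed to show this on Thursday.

My bet is that the background barcode is entered wrongly in the new template, so its reads are going into the unassigned file. The missing half matches the unassigned half, and the March DNA changing too rules out the biology. You should only need to recount.

The quickest check is to rank the sequences in one unassigned file. For an uncompressed FASTQ, use:

`awk 'NR%4==2' unassigned.fastq | sort | uniq -c | sort -nr | head`

One barcode should dominate. Compare it with the template entry and your old list, looking for these problems in order:

- The entry has a wrong base. This fits the residual 0.2% best, since occasional sequencing errors would turn the real barcode into an accepted match. Copy it afresh from the March list.
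- The entry is truncated, reverse complemented or carrying a hidden character. Check its length and orientation against a target that counts properly, and paste it back as plain text.
- The entry is right, but the script extracts the wrong stretch. If the background construct has different flanks or a different barcode length or position, adjust those settings or count it separately.

Don't loosen the mismatch allowance to recover the reads, as that can misassign others. After rerunning, the March DNA should be back near 49%, the unassigned file should be tiny, and raw target counts should barely move. Their share of assigned reads will roughly halve, so regenerate any plots and anything normalised to the background.

If the script still won't cooperate by Wednesday, count each barcode and its reverse complement directly in the original FASTQs with `grep -c` (or `zgrep -c` if gzipped). You can also show targets normalised to your neutral controls on Thursday, since those ratios don't depend on the background count.

While you're there, run the original March FASTQ through the corrected script. Reproducing your old counts checks the other barcodes in that pool too.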